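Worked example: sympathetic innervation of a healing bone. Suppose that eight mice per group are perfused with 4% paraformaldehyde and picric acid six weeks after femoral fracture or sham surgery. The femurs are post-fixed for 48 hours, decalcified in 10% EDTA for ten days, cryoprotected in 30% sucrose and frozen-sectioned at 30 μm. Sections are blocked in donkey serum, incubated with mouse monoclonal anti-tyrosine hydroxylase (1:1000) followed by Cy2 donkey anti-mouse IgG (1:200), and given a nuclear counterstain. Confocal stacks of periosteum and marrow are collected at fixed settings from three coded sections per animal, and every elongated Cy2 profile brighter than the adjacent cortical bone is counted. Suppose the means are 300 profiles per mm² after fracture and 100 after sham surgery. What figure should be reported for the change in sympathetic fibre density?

The arithmetic gives 300/100, but that ratio describes sympathetic fibres only if the counted profiles are TH-positive axons in both groups. Your secondary recognises mouse IgG, and this is mouse tissue, so it will bind endogenous immunoglobulin as well as the primary. Donkey serum does not block that specific binding. Perfusion removes much of the circulating IgG, but leaves it in interstitial spaces, around vessels and in poorly flushed marrow sinusoids. Vessel walls and IgG-coated connective tissue strands can readily pass as elongated profiles, especially against a threshold as dim as cortical bone.

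Would the sham cancel this? At six weeks the fractured femur is still remodelling, with thickened periosteum and altered vasculature, so it probably contains more IgG-bearing structures and may flush differently. Fixed settings and coded sections preserve that difference faithfully. Nor would a perivascular position identify the real fibres, because sympathetic axons follow those same vessels.

The error could be as large as the effect. For illustration, if false profiles contributed 50 per mm² in shams and 250 after fracture, the true density would be unchanged. If they contributed 50 in both, the true increase would be fivefold. Even an equal background therefore fails to cancel in a ratio. Sprouting after fracture is plausible, but these counts cannot size it.

I would report no figure for sympathetic fibre density yet. What you have is a threefold increase, or 200 more per mm², in Cy2-positive profiles of uncertain identity. Run adjacent sections from both groups without primary, using the same imaging and counting rule, to see how much endogenous IgG and autofluorescence contribute. Then restain with rabbit or sheep anti-TH and a secondary cross-adsorbed against mouse IgG, ideally with a neuronal co-stain, and report the change from those counts.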